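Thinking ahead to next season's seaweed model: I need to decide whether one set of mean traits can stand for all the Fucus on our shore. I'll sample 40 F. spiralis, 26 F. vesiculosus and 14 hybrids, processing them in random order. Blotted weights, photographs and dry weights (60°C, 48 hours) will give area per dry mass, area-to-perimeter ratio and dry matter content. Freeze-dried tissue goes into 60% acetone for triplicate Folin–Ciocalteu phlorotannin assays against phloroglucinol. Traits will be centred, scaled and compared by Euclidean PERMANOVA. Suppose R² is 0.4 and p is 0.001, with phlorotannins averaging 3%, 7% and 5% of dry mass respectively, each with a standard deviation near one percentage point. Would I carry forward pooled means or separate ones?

A thallus waiting on your bench loses water, and once it is cut its phlorotannins begin to oxidise. That could raise dry matter content and lower the Folin reading. But these algae tolerate hours of emersion, random order spreads the waiting across groups, and freezing and drying largely halt the chemistry. To create your contrast, F. spiralis would have to selectively lose over half its phlorotannin, which is implausible with ordinary cool, damp handling.

With unequal groups, PERMANOVA can also respond to differences in spread. Here, though, an R² of 0.4 means that separation between group centroids accounts for 40% of the variation, against roughly 2.5% expected by chance. Unequal spread is very unlikely to bridge that gap. Your phlorotannin spreads are also similar, and the parental means lie four standard deviations apart.

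Carry forward separate means for both species and the hybrids. The pooled phlorotannin value of 4.65% would overstate F. spiralis by 55% and understate F. vesiculosus by about a third. Individual traits that prove similar can still share a value, and if the model needs a shore-wide figure, weight the group means by their biomass on the shore.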